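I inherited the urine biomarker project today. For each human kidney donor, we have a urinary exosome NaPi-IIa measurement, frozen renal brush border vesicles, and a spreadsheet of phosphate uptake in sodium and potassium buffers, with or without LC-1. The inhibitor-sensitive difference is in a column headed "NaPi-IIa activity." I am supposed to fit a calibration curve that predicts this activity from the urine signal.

I must remeasure NaPi-IIa activity with a selective inhibitor, BAY-767, before fitting anything. Despite its published target, LC-1 also shuts down NaPi-IIb and NaPi-IIc, so that column really holds total SLC34 activity. Something like 20–40% of sodium-dependent uptake has probably been filed under the wrong transporter. I can't subtract a standard correction, because that range is thinly supported and the contribution may differ between donors. Even a tight fit would calibrate the marker against the wrong quantity.

I'll run vehicle, BAY-767 and LC-1 together on each thawed preparation, using triplicate ten-second uptakes in NaCl and KCl with 1% DMSO. First I'll titrate both inhibitors, since they may not saturate before solubility runs out at 100 µM.

After removing each treatment's KCl background, I'll take vehicle minus BAY-767 as NaPi-IIa activity and fit that against the urine signal. BAY-767 minus LC-1 gives me NaPi-IIb/c, and whatever survives LC-1 is non-SLC34. Plotting those two as well will help show whether the marker follows NaPi-IIa specifically or phosphate transport generally.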